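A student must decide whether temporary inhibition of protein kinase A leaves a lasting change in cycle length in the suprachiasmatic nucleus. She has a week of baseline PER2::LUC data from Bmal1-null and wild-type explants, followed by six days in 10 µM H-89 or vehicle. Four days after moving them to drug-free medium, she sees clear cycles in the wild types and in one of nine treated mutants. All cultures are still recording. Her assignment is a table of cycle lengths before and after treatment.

Most people would first fit periods to the existing traces and list eight mutants as permanently arrhythmic.

**Question 1. Why would that table mislead?**

The mutants have probably not had the chance to recover. After prolonged H-89, Bmal1-null explants generally restart only when the medium is changed a second time. Neither the drug's reversibility nor the prompt return of wild-type cycles guarantees otherwise. Her estimate would rest on one unusual slice, or on periods fitted to noise. The delay might reflect residual drug or a need for another stimulus from fresh medium, but its cause is unresolved.

**Question 2. How should she obtain usable data?**

She should let the present recording span several of each slice's longest baseline cycles, about three to seven days in all. She should then move each insert to a new dish containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, seal it, and record at 36 °C for a week or more. Wild-type and vehicle groups get the same transfer. In a repeat, mutants moved into fresh H-89 at each change would test the effect of handling alone. Viability challenges must wait until recording ends. Support for this schedule is thin and the ideal gap is unknown, so she should check it by tallying recoveries after each change.

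**Question 3. How should she then calculate the lasting effect?**

She should remove drift and identify slices with repeated peaks, disregarding any isolated peak after a transfer. For each, she subtracts the mean baseline interval from the mean interval after the second washout, then compares these differences with those of vehicle slices of the same genotype. Mutant cycles run near 18 hours and scatter by five or six hours, so a narrow filter around 24 hours would discard real rhythms. Slices that remain arrhythmic are counted separately and assigned no period.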